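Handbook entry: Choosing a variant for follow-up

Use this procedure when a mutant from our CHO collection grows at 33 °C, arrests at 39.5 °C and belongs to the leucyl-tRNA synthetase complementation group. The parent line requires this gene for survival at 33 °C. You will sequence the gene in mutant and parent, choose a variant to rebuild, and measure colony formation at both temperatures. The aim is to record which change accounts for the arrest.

1. Start by asking whether the mutant could live without the gene. Complete gene loss can cause temperature sensitivity when cells need the product only in the warm, as mouse FM3A cells need DIAPH3. Our parent needs this synthetase at 33 °C, so a true null could never have grown into a clone. The usual preference for missense alleles is correct here.

2. Compare the mutant's sequence with that of its own parent, and remove shared variants. Differences from the reference genome alone include changes that the line carried before it became temperature-sensitive.

3. Put missense changes and other partly functional alleles, such as small in-frame deletions, first. At least one copy must supply enough activity for growth at 33 °C. If one copy is clearly destroyed, look for the conditional change on the remaining copy.

4. Confirm the chosen variant by Sanger sequencing of genomic DNA and cDNA. This excludes a calling error and shows that the allele is transcribed.

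5. Introduce wild-type cDNA and empty vector into separate mutant cultures at 33 °C. Confirm expression, then plate equal numbers at 33 °C and 39.5 °C. Rescue at the higher temperature supports the gene assignment, while the cooler plates control for plating efficiency and construct toxicity.

6. Rebuild the variant in the parent at 33 °C, leaving no wild-type copy to mask it. Use precise editing, because a knockout would kill the cells at either temperature. Keep several independent clones so that one clone's quirks cannot mislead you.

7. Plate the rebuilt clones at both temperatures, with wild-type cDNA or empty vector. If they fail only when warm and the cDNA restores growth, record the variant as sufficient for the phenotype and bank the clones.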